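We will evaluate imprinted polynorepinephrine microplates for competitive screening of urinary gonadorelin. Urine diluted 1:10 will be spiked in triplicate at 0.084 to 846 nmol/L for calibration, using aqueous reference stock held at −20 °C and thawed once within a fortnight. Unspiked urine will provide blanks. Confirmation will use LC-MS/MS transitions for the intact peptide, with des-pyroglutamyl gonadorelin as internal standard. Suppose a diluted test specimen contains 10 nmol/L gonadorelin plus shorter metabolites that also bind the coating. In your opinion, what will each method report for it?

Let's imagine we get a wrong concentration despite clean blanks and smooth calibration curves, and trace it backwards. One candidate is the reference stock. If it had degraded, our calibrators would contain less than their labels say, and both methods could overestimate the specimen. To turn 10 into 12 nmol/L, we would need to lose about 17%. Gonadorelin is a short peptide with both ends blocked and no folded structure to lose, so a fortnight at −20 °C and one thaw should cost a few percent at most, as a rough estimate. Modest loss of internal standard cancels when we add the same solution to everything.

Another candidate is the identity of that standard. Des-pyroglutamyl gonadorelin is the 2–10 fragment, which metabolism could produce and blank urine would not reveal. Any in the specimen would enlarge our denominator and lower the LC-MS/MS result. For a 20% underestimate, though, that particular fragment must reach a quarter of the added standard's concentration. Its exposed amino terminus invites further degradation, and internal cleavage yields shorter products, so substantial interference seems unlikely with an adequate spike. One specimen injection without internal standard would check it.

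That leaves what the plate recognizes. We calibrate with intact peptide alone, but the specimen's metabolites also occupy the coating and displace the competitor. The plate cannot tell which molecule did that. For illustration, 20 nmol/L of fragments with half the parent's competitive potency would add roughly 10 nmol/L to the reading.

We should therefore expect the plate to report more than 10 nmol/L in gonadorelin equivalents, with the excess set by metabolite concentrations and affinities. LC-MS/MS distinguishes the shorter fragments by mass and should report about 10 nmol/L of intact gonadorelin, or 100 nmol/L in the original urine. That difference is what we expect from a cross-reactive screen followed by selective confirmation.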